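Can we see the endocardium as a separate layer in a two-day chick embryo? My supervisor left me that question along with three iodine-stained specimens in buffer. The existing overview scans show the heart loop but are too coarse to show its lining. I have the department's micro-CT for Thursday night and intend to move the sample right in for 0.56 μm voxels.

My priority is keeping radiant heat off that lining, because it can blur and crumple overnight however rigid the mount or good the drift correction. I'll embed in cocoa butter, whose crystals still give a smooth background suitable for thresholding. Then I'll jacket the straw with several snug turns of reflective Mylar, taping beyond the view and testing a complete revolution for clearance. Evidence for the jacket is slim, so one embryo gets a jacketed scan followed by a bare one, letting me compare edges myself.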